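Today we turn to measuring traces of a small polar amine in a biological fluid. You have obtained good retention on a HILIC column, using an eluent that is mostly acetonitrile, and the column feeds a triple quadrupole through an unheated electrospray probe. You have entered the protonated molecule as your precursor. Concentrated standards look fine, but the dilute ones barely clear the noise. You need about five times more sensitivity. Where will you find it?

Most of you would turn up the nebulizing gas. Total signal may climb, yet your precursor may disappear, because extra gas, like faster LC flow, can push the amine into its acetonitrile adduct. Even aggressive drying may not bring it back.

So inject through the column, take full scans, and look 41 units higher. If that ion still dominates with strong drying, make it your precursor, select fragments of the amine's skeleton, and follow your labeled standard's adduct too. Severalfold gains are possible. The evidence is narrow, so verify low-level accuracy and precision in your matrix.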